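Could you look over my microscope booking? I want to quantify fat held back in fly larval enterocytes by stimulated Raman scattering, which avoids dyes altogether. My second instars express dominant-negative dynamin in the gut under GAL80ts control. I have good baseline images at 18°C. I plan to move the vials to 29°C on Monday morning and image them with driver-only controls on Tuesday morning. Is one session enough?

One session may do, but move it to Monday afternoon, about 6 hours after shifting onto prewarmed food. Retention under this block is transient. Droplets build up over 3 to 6 hours and are strongly reduced by 24, perhaps because lipid uptake fails too, although that is untested. On Tuesday, Raman imaging could correctly report little fat even though export had been blocked. Stagger the shifts, including controls, so that each gut is imaged after equal induction. The timing comes from qualitative images, so check it on your food, and look earlier if droplets are sparse.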